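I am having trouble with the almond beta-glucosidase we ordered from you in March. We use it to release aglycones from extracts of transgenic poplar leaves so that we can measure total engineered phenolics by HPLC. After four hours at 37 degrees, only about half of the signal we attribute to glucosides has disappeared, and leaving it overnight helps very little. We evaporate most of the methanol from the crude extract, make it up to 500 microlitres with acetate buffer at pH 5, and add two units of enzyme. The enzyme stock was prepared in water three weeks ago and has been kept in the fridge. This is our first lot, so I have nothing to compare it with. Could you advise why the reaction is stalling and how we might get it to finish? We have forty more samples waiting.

The likeliest explanation is that the remaining compounds are poor substrates for almond beta-glucosidase. Poplar is rich in acylated glucosides such as salicortin and tremulacin, and engineered phenolics may be malonylated or carry other sugars. Inhibition by the extract or a weakened stock could also contribute.

To distinguish these, run four-hour digests of salicin or 4-nitrophenyl beta-D-glucoside at about 1 mM, both in buffer and spiked into extract.

- If both digest while your peaks persist, the conjugates are resistant. Remove acyl groups with 0.1 M NaOH for about an hour at room temperature under nitrogen, then readjust to pH 5 and digest. For other sugars, try a broader preparation such as snailase.
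- If only the buffer control digests, tannins or residual methanol are probably inhibiting the enzyme. Remove the methanol completely, dilute fivefold and use ten units with 1 mg/mL BSA.
- If neither digests, prepare fresh enzyme in buffer. Should that also fail, send us the lot number and results so we can investigate.

As a fallback, try 1 to 2 M HCl in 50% methanol at 80 °C for one to two hours. Check recovery of your aglycone standards through either chemical treatment, since some phenolics degrade.

Please keep the forty samples frozen until a pooled extract gives a stable maximum aglycone yield, and include a control without enzyme.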